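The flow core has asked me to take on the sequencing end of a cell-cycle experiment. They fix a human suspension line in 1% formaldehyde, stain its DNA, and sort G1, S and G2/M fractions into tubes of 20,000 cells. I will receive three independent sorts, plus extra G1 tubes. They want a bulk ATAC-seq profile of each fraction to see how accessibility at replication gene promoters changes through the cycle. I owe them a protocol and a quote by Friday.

The detail that shapes my protocol comes before the sorter: these cells are crosslinked. With live-sorted cells I would tagment at 37 °C, since more heat erodes their enrichment at transcription start sites (TSSs). Fixed nuclei respond the opposite way, gaining roughly 50% at 55 °C. As the question concerns promoters, I'll write in 55 °C.

First, I'll permeabilise each sample and take up the nuclei in 6.6 µL PBS with 0.04% BSA. Second, I'll add 13.4 µL of master mix, made from 10 µL 2× Omni buffer, 1 µL loaded Tn5, 2 µL water, 0.2 µL 10% Tween-20 and 0.2 µL 1% digitonin. Third comes the thermocycler, for 30 minutes at 55 °C with no agitation. Fourth, each tube gets 60 µL of 10 mM Tris, pH 8.5, carrying 1.33 mg/mL proteinase K and 0.067% SDS. Last, I'll undo the crosslinks at 65 °C and 1,000 rpm for 15 hours and clean up the DNA.

The quote must allow for mitochondrial DNA, which can take around half of a fixed library and increases with the hotter reaction. I'll use minimum reads = nuclear reads wanted / (1 − mitochondrial fraction). I should also mention the small loss at enhancers. If those or the budget become the priority, 37 °C deserves another look.

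I can't assume that behaviour known from a single lymphoblastoid line holds in these sorted cells. The extra G1 tubes will go through both temperatures first. For each, I'll tabulate the height of the aggregate TSS peak relative to coverage 2 kb away, the mitochondrial fraction, and the share of nuclear reads within one merged peak list. That last number alone would probably miss the improvement. I'll look at the replication genes directly, and I won't pick a winner by short-fragment content.

Once chosen, the temperature stays put across all sorts. Otherwise I could end up attributing a technical shift in motif accessibility to the cell cycle.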